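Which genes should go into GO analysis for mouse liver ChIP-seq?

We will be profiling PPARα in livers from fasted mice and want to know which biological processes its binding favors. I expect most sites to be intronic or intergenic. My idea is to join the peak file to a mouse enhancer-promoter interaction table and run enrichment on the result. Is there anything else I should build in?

A quick join could make a process look unimportant simply because its peaks have no entry in your table. For transcription factors in human cell lines, tested against GO with Poly-Enrich, maps significantly surpass nearest-gene assignment only when unlinked distal peaks fall back to the nearest gene. With that fallback, widening enhancers to 1 kb does harm far more often than good.

I would therefore keep your enhancer coordinates, use links for peaks over 5 kb from a start site, and assign all other peaks, promoters included, by nearest start site.

Is that certain to work in mouse liver? No, neither effect is established outside human cell lines. On a few peak sets, compare links alone, links plus fallback, links plus a fallback with shuffled genes, and plain nearest-gene assignment. Score each against matched RNA-seq or known functions, such as fatty acid oxidation for PPARα.

If shuffling scores as well, distrust the added terms. If links alone score as well, you can omit unlinked peaks. If the real fallback wins, use it for your livers.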